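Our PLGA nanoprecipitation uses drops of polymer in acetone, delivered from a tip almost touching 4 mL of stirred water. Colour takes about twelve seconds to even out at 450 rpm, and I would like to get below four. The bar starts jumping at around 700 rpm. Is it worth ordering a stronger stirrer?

Try lifting the tip first. A fall of around 3 cm can speed mixing five- to eightfold, rivalling or beating the three- to fivefold gain from doubled rpm. With sluggish stirring it may give nothing, so test the two jointly.

Clamp the tip 0, 1.5 and 3 cm above the water at each of 250, 450 and 650 rpm. Film four coloured drops separately per pairing, and compare mixing times against their scatter. Those gains are unverified for your solvents, so let the films decide, then confirm particle size, polydispersity and yield.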